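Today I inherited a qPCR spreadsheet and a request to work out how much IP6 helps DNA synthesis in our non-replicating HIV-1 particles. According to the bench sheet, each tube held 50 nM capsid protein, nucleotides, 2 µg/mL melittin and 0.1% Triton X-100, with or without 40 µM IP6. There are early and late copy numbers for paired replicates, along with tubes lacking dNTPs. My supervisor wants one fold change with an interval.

These counts arise when nucleotides reach the core and reverse transcriptase copies the packaged RNA. If a little melittin were the only thing opening the envelope, surviving membrane might shelter the core and shrink the apparent IP6 effect. But every tube contained enough Triton to dissolve the envelope, so I can analyse the data as they stand.

I'll divide late copies with IP6 by those without for each pair, then report the geometric mean and its confidence interval for detergent-treated particles. If the denominators sit at the no-dNTP background, I'll give a lower bound instead.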